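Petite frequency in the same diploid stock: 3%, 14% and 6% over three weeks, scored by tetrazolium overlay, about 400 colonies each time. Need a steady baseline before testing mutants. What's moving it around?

Most likely it's the history of each culture. Petites arise at random during growth, so an early event or a petite-rich inoculum can shift the whole result. Counting error at 400 colonies is only about one to two percentage points, too little to explain 14%. Next I'd suspect differences in temperature or harvest stage, then uneven staining of crowded or older colonies.

Streak fresh from the freezer onto YP glycerol to remove existing petites. Start five to seven YPD cultures from separate colonies at the same low density, and grow them at 30°C for a fixed number of generations, say ten, harvesting in log phase. Plate 150 to 200 cells on each of two or three plates per culture, overlay on day three with fresh 0.1% tetrazolium, and read at a fixed time. Use the median across cultures.

To locate the noise, compare replicate plates with independent cultures. Disagreement between cultures points to growth history, whereas excess scatter within one points to plating or scoring. Replica plate some onto glycerol before overlaying to check the colour calls. If they disagree, switch to YP with 3% glycerol and 0.1% glucose, where petites stay tiny.

Some weekly drift will remain, so run the parent alongside every batch of mutants.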